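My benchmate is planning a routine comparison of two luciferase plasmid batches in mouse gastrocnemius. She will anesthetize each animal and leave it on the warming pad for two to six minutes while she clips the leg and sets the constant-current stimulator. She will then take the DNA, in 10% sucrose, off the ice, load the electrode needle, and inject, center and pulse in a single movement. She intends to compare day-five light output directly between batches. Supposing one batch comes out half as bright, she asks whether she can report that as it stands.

A hasty review would blame a twofold difference on the uneven minutes spent on the warming pad, and would wrongly discount her comparison. Those minutes pass before anything has been injected.

The concern belongs to a different interval. Once DNA in isotonic sucrose enters living mouse muscle, local conductance falls and quickly starts to recover. With constant-current pulses, waiting one minute at that stage roughly halves expression. A weakening field is the probable reason, though DNA may also disperse or degrade in the tissue. Had she planned to inject and then set the stimulator, uneven waits could have passed for a batch difference.

In her plan, the DNA stays on ice throughout the preparation. The muscle holds no sucrose whose effect could fade and no plasmid that could be lost, and once she injects, the pulses follow directly. The wait is harmless under any of these explanations, and her ordinary procedure is right:

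1. Bring both batches to 2 µg/µL in 10% sucrose and assign mice to them at random.
2. Anesthetize the mouse, place it on the pad and clip the leg.
3. Set five 4 ms square pulses at 50 mA, with the voltage capped at 120 V.
4. Load the needle, which has two 2 mm electrodes with a 1 mm gap, and insert it until the first electrode clears the fascia.
5. Deliver 50 µL, move 2 mm deeper to center the electrodes, and pulse in the same movement.
6. Note the voltage and calculate conductance as G = I/V.
7. Image on day five and compare the groups, giving the ratio and its confidence interval.

She should run the experiment as planned. If one batch gives half the light, she should report that ratio directly, with no adjustment for time on the pad.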